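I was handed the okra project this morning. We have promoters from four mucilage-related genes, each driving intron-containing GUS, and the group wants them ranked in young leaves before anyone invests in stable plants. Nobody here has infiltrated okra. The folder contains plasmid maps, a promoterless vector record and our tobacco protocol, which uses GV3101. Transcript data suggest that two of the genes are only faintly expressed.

My first job is to choose the strain, since poor delivery would make those two promoters look dead. In upland cotton cotyledons, LBA4404 gives around tenfold more activity than GV3101 and fourfold more than EHA105, at the price of more wound-responsive transcription. Those figures are loosely established, and the order can reverse between species. Okra's kinship with cotton does not settle it.

First, I will compare all three strains carrying the same reporter, scoring both GUS and wound response. I will then use one throughout, choosing the strongest if detection is limiting, or a gentler one with adequate signal if stress distorts the ranking.

Second, I will suspend the cells at OD600 0.8–1.0 in half-strength MS at pH 5.8, with 3% sucrose and 165 µM acetosyringone.

Third, I will degas briefly, add 0.01% Tween 20 and treat every leaf identically. These amounts suit EHA105 in cotton, so they need confirming here. Silwet L-77 at 0.03–0.05% is my fallback, since it can raise stress along with expression.

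Fourth, I will sample my likely strongest and weakest constructs on days three, four and five. I want the day with the best separation from background while leaves remain healthy.

Fifth, I need at least three separate plants per construct, because discs from one leaf are only technical replicates. Net activity will be 4-MU per minute per milligram of protein, less the promoterless value in the same strain. The intron excludes bacterial GUS expression.

Sixth, I need validated okra counterparts of the cotton wound marker GhWRKY40 and reference GhUBQ7. I will calculate 2^(−ΔΔCt) from qRT-PCR of inoculated versus untreated leaves. If my winner is rich in W-boxes, I will retest it more gently before believing its rank.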